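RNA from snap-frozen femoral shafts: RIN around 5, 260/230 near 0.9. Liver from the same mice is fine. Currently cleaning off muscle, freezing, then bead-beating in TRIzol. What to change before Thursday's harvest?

The biggest gain will come from keeping the bone frozen until it is powder. Beads break intact shafts poorly, so the interior warms and degrades before TRIzol reaches it. Your good liver RNA suggests the reagents are fine.

On Thursday, kill one mouse at a time and take the femurs first. Strip the muscle on ice, cut off the ends and, if you want cortical RNA, spin out the marrow at 10,000 g for 30 seconds. Aim to freeze within five minutes. Crush in a liquid nitrogen-cooled pulveriser or mortar, tip the powder into 1 ml of cold TRIzol, and bead-beat for two 20-second bursts, icing between them.

The low 260/230 is probably guanidine or phenol carryover, exaggerated by low yield. Pellet the mineral at 12,000 g for five minutes at 4°C before adding chloroform to the supernatant. Take the aqueous phase conservatively, add an equal volume of 70% ethanol, and run it through a silica column with DNase and an extra wash. Without columns, precipitate with glycogen and wash twice in 75% ethanol.

Try a spare mouse beforehand, one femur per method, aiming for a RIN above 7. If both stay poor, suspect dissection time, and try mincing fresh shafts directly in cold TRIzol and homogenising immediately.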